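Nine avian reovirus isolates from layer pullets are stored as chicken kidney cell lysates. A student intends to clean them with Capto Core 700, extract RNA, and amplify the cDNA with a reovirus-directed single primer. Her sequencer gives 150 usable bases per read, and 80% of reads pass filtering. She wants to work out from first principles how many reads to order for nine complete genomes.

Let V and H be the amounts of viral and host RNA entering reverse transcription, and let a be the amplification's preference for virus. The viral read fraction is roughly f = aV/(aV + H).

The resin traps only molecules below about 700 kDa, so H probably stays large, and a cannot compensate. Field isolates typically give f = 0.01–0.05. A culture-adapted strain, possibly through larger V, can conceal this.

At f = 0.02, H is 49 times aV. Since H is largely rRNA, removing that has great leverage: a fiftyfold reduction in H would bring f to about 0.5.

Therefore, after two resin rounds and extraction, hybridize DNA probes to chicken 18S, 28S and mitochondrial RNAs. Apply RNase H, then DNase I, and bead-purify before making and amplifying cDNA. This usually lifts f above 0.5.

N reads supply N × 150 × 0.8 × f viral bases. Covering 23,500 bases at 200× therefore requires N ≈ 39,000/f. That is about two million per undepleted isolate, or 390,000 after depletion at a cautious f = 0.1. Evidence for these fractions is limited, so measure f in a pilot, and check all ten assembled segments.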